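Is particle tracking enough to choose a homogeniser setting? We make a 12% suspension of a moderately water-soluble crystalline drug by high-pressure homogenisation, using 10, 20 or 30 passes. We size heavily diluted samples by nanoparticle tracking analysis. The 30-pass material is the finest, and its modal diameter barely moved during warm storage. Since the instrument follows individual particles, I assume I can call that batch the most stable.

You need microscopy first. Tracking samples a tiny, diluted volume, so it can miss sparse, settling needles while the mode stays put. Finer particles are more soluble and can feed those needles, especially when warm, so your 30-pass batch may be the worst. Examine undiluted, redispersed samples at 200× and 500×, without letting them dry. Do this when fresh and after ten days sealed at room temperature and 40 °C. Reject any batch with needles longer than 2 µm, whatever the tracker says, and rank only what remains.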